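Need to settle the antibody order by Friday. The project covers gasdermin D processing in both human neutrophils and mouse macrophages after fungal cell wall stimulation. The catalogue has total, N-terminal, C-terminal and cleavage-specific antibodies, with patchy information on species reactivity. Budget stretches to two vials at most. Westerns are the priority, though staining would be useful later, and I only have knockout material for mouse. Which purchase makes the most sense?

I'd buy two antibodies that each detect both full-length gasdermin D and its N-terminal fragment, one validated for human and one for mouse. You then see the precursor at about 53 kDa and the pore-forming fragment at about 31 kDa on one blot, without gambling on cross-reactivity. Choose knockout-validated monoclonals whose datasheets show both bands in stimulated cells, since "total" doesn't guarantee good fragment detection.

Cleavage-specific antibodies are a risky first purchase here. They recognise the end created by caspase cleavage, whereas neutrophil elastase cuts at a nearby site, so you could miss real processing. C-terminal antibodies report cleavage but don't follow the active fragment.

If one N-terminal antibody has convincing blots of endogenous cleavage in both species, buy that and spend the second vial on a cleavage-specific antibody validated for staining in the species you most want to image. That is the better pairing for later microscopy, because a total antibody can't distinguish cleaved from intact protein. Before Friday, ask the suppliers for the epitope location, species data and any trial sizes, and treat "predicted" reactivity as untested.

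When they arrive, start at 1:1,000 overnight at 4°C, with 20 to 30 µg of lysate on a 12% gel. Run wild-type and knockout macrophages with and without LPS priming and nigericin (10 µM for 30 to 60 minutes), since fungal stimuli may give much weaker cleavage. Your mouse knockout won't validate the human bands, so use PMA-differentiated THP-1 cells given the same treatment, with and without the caspase-1 inhibitor VX-765. A commercial human knockout lysate would help if funds allow later.

Neutrophil proteases can cut gasdermin D after lysis, so put those cells straight into hot SDS sample buffer with protease inhibitors, including AEBSF, and always run an unstimulated sample alongside.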